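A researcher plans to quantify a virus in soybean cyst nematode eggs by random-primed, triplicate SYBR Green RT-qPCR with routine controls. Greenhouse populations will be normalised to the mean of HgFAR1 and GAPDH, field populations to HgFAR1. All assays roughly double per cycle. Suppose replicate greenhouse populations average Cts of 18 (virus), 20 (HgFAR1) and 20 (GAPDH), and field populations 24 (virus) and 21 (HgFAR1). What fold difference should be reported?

I notice that the two sets differ in their normaliser as well as their origin, so I can't simply assume the reference term cancels. If GAPDH ran at a different Ct from HgFAR1, averaging it into only the greenhouse samples would shift their baseline by half the gap. A two-cycle gap would create a spurious twofold difference. Here, though, both genes average 20, so the greenhouse baseline is 20 either way and the mismatch contributes nothing.

I also wonder whether HgFAR1 is expressed equally in field and greenhouse eggs, since I have no second field reference to check it against. Its Ct differs by only one cycle, which is compatible with a small difference in input. Even if that whole cycle were biological, the estimate would move only twofold, and the conclusion would hold.

Using HgFAR1 for both, I get a greenhouse ΔCt of 18 − 20 = −2 and a field ΔCt of 24 − 21 = 3, a difference of five cycles. I would report about 32-fold more viral RNA in greenhouse than in field populations, normalised to HgFAR1, noting that including GAPDH for the greenhouse samples gives the same figure.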